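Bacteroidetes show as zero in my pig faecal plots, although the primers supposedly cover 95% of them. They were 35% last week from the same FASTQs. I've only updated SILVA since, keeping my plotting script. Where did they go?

They've most likely been renamed. SILVA 138 onwards calls the phylum Bacteroidota, so a script looking for "Bacteroidetes" finds nothing. Tabulate reads by phylum before any filtering, then:

1. If Bacteroidota is near 35%, update the name in your filters, factor levels and colour palette.
2. If those reads are unassigned or the ranks look shifted, rerun the classification with the correctly formatted SILVA training file. Looking up a few of last week's Prevotella ASVs will show where they landed, and the old release remains a fallback.

Check your other hard-coded names too, since 138.2 uses Bacillota for Firmicutes and Pseudomonadota for Proteobacteria. Have the script stop whenever a requested taxon is missing, so the next renaming can't silently become a zero.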